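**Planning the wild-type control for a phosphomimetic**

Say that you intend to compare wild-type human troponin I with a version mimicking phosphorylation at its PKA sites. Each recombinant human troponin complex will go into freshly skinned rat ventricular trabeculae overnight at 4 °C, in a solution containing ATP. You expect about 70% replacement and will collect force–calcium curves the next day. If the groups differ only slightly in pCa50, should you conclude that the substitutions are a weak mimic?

**Suspect the control first.** Wild-type exchange under these conditions leaves troponin I with about 0.9 mol Pi/mol. Dilution alone, (1 − fraction exchanged) × starting level, predicts about 0.5 from a starting level of 1.8. Kinases retained in the tissue may phosphorylate the incoming protein, though that explanation is unproven. A partly phosphorylated control can make a good mimic look weak.

**Check the tissue.** Run a Phos-tag troponin I Western of the wild-type protein alongside trabeculae taken before exchange, immediately after wild-type exchange and after a mock run. Convert band intensities to mol Pi/mol with (1P + 2 × 2P)/(0P + 1P + 2P), where 0P, 1P and 2P carry zero, one and two phosphates. Singly phosphorylated human troponin I runs with unphosphorylated rat troponin I, so the result is an estimate that requires the exchanged fraction. Get that fraction from the separate human and rat troponin T bands. Skip treatment only if phosphorylation is low after exchange and stays low. If blotting is unavailable, treat.

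**Dephosphorylate after exchange, right before measuring.**

1. Prepare rigor buffer with 25 mM imidazole, 152.6 mM potassium propionate, 1.5 mM MgCl₂, 10 mM EGTA and 1 mM DTT. Pass the mounted trabecula through three changes.
2. Follow with three changes of a version containing 1 mM MnCl₂ and no EGTA.
3. Add lambda phosphatase at 3,000 units/mL in this second buffer and leave for one hour at room temperature.
4. Give three washes of ten minutes each in relaxing solution, adjust sarcomere length to about 2.1 μm and collect the curve.
5. Blot the measured trabecula to confirm the loss of phosphate.

**Treat both groups alike.** The enzyme also strips myosin-binding protein C and can itself shift the force–calcium curve, while the mimic's substitutions stay intact. Judge the mimic by comparing treated mutant trabeculae with treated wild-type trabeculae.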